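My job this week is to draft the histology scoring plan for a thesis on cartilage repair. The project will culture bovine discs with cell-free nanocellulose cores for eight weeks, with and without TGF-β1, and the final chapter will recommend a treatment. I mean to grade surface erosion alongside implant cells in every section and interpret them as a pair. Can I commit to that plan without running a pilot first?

Yes, I can, because recording both measures unadjusted assumes nothing about how they are connected. I expect controls to be more eroded and more heavily colonized, so counts alone could steer the recommendation toward deteriorating cultures. That pattern varies from lab to lab, but the thesis slides themselves will let me check it across animals within each group. I'll specify fresh baseline discs, blinded reading, and separate 0–3 scores for surface and implant. The plan will state that, wherever erosion differs between groups, the recommendation must draw on both scores.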